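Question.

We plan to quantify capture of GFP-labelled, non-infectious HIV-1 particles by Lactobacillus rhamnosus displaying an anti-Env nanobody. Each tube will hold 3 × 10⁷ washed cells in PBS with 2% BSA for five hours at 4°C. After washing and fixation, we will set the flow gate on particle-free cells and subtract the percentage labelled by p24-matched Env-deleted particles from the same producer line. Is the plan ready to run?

Model answer. Bacterial autofluorescence is the obvious concern, but gating on particle-free cells allows for it.

The weaker point is that the subtracted control is a complex preparation, assumed silent because its best-known component is missing. Whatever remains can have effects of its own, and when these resemble the effect under study, the difference comes out too small. A decayed nitric oxide donor shows how unsafe the assumption is, since it can nearly abolish receptor responses in brain sections, probably through breakdown products.

Here the remainder is a membrane studded with producer-cell glycoproteins. Every bacterium that it labels is deducted from the nanobody's score, so effective capture could be reported as marginal.

The plan therefore needs changing. Env-deleted particles can bind this species more than Env-bearing particles do, probably through bacterial lectins, whose sugar-binding sites BSA leaves free. Add methyl-α-D-mannopyranoside at 50 mM (9.7 mg/mL) to the binding buffer for samples and controls alike. Expect four- to sixfold less Env-deleted binding, with capture nearly unchanged. Initially, test both particles on display and empty-vector strains, with and without sugar, and titrate the sugar if background persists. Report all four combinations, taking capture as display minus empty-vector labelling with Env-bearing particles.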